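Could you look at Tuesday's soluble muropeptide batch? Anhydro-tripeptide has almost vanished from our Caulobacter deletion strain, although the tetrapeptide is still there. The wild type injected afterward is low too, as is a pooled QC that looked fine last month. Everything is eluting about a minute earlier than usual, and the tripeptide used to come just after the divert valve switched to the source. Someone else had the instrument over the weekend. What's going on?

Most likely the tripeptide is now eluting before the divert valve switches and is going to waste, while the later tetrapeptide still reaches the source. The low pooled QC points to the run rather than your strain, so don't interpret Tuesday's tripeptide values.

To confirm, inject the QC with the switch moved about 1.5 minutes earlier, keeping the salt front diverted if possible, and extract the tripeptide mass across the whole run. Widen any scheduled acquisition window too. If the peak returns, you only need to explain the retention shift, and I would check these in order:

1. The mobile phase was changed, or the weekend's solvent remains in the lines. A little extra organic or a different additive strongly affects early, polar peaks. Make fresh A and B, check the line assignments and purge every channel you use.
2. The column is poorly equilibrated or carries residue from the other method. Wash with high organic, then run about 20 column volumes of starting conditions and a couple of QC injections. This also rewets a C18 phase that was left standing in pure water.
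3. The hardware or method was altered. Check the column identity, oven temperature, flow and starting percentage of B, and whether a mixer, guard or loop was removed or bypassed.

Ask the weekend user what they ran, and overlay Tuesday's pressure trace on last month's. A different pressure suggests a change in solvent, column, flow or temperature, while an earlier solvent front suggests faster flow or less volume after the injector.

If retention recovers but the tripeptide stays low, compare a freshly thawed QC aliquot to test for degradation. If that is also low, check tuning and clean the source.

Keep the extracts frozen and reinject the whole batch once the QC matches its old retention and area, since diverted signal can't be recovered by reprocessing. Simply leaving the valve earlier risks salt suppression, so restore the chromatography first.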